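# Step heights in SICM: averaging opposite biases does not cancel surface charge

When you measure nanometre steps by scanning ion-conductance microscopy (SICM) and the feature differs in charge from its substrate, apparent height can depend on pipette bias. Gel-phase lipid bilayers on mica show this even in 150 mM NaCl. Heights at +100 and −100 mV (pipette relative to bath) are not symmetric about the thickness, so their average is also wrong. Expect a roughly 5 nm bilayer to average near 9 nm for cationic DPTAP or zwitterionic DPPE, and near 3 nm for anionic DPPG.

## Why it happens

Height changes with bias because the two surfaces differ in charge. Averaging probably fails because the pipette's standoff from the surface peaks near zero charge and falls for either sign, so reversing the bias does not simply reverse the error. Subtracting the two images removes topography and indicates charge contrast, but does not give thickness.

## What to do

1. Scan one edge at +100, −100 and again +100 mV, waiting 2–5 minutes after each switch. Include a stacked step if possible. A reversible change at the substrate step alone indicates the artifact, whereas failure to return suggests drift or sample change. Similar readings do not prove the height, since both can be low.
2. Where layers of one material stack, read thickness from the step between them. For DPTAP, this step is independent of bias and matches atomic force microscopy (AFM).
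3. For height above the substrate itself, use AFM in the imaging buffer at about 100 pN to limit deformation. Surface charge can affect AFM too, so compare with the expected molecular height.
4. If the artifact appears and neither route is available, first try subtracting the feature-minus-substrate standoff difference, simulated for your pipette and effective surface charges. Treat the result as an estimate until checked against a known thickness.

## How far it reaches

These sizes hold in DC mode at a 99% setpoint and pH 7, with pipettes of about 15 nm inner radius. Hopping mode is probably affected too. Check first there, and with other salts, other lipids or live cells.

## When one scan is enough

A single bias suffices between flat regions with identical surfaces, because the offset cancels. For these bilayers on mica, an uncorrected +100 mV scan comes within about 1 nm, but check first on other substrates.

## The decision

Do not average polarities to remove the artifact. For these bilayers on mica, hold the pipette at +100 mV if a 1 nm error is acceptable. Otherwise, measure a stacked step or use AFM.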